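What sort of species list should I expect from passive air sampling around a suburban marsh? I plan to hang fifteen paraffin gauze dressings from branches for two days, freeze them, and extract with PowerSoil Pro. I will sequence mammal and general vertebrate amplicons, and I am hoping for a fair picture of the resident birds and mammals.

Best answer: Your collector carries a coating, and that coating will accompany the catch into the lab. A species is detected only if its DNA is caught, extracted and amplified, so something that helps the first stage can still lose you species at the other two.

Paraffin may do this, although the mechanism is unproven. Bead-beating kits such as yours also happen to do poorly with these samples. Expect a short list in which domestic animals may show up well while much wildlife is missing, making the marsh look poorer than it is.

Use dry sterile cotton gauze with DNeasy Blood & Tissue, which gives roughly twice the taxa of paraffin at its best. The evidence is thin, and collector size and mounting may explain part of the gap. Change the kit along with the gauze, because cotton with Zymo Quick-DNA does little better than paraffin. Avoid adhesive plate seals, which give persistent off-target bands.

Mount 7.5 cm squares on decontaminated steel rings, expose them for two days, and freeze at −20°C. Lyse each whole for an hour without beads, then elute twice with 50 µL, waiting five minutes before the first spin.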